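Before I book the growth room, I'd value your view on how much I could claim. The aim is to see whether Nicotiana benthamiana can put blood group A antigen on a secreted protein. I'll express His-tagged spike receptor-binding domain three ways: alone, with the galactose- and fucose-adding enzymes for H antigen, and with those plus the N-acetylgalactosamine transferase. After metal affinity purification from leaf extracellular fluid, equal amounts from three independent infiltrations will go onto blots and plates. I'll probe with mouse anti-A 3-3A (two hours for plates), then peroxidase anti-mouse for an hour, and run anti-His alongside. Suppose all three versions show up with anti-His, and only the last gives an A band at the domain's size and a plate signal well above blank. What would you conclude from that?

The first thing I notice is that you're adding the A transferase without any help for its donor sugar. It needs UDP-GalNAc inside the Golgi, and plants don't run the mucin-type glycosylation that uses so much of it in animals. A short supply could limit how much A you make, and it would be an early suspect if the blot were blank. But a shortage can only weaken the signal. In the outcome you describe, the plant has evidently supplied enough to detect.

Could the antibody be seeing something else, such as plant xylose or core fucose, or the domain itself? Those would also be present in the first two versions, and both are negative despite showing up with anti-His at equal loading. The same goes for nonspecific binding during the two-hour incubation, or leaf peroxidase carried through purification. The H version is especially useful because it differs from the positive by only the enzyme that converts H to A.

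On the plate alone, some signal might come from copurifying plant glycoproteins that were also modified. The blot, though, puts A reactivity at the size of your His-tagged domain in affinity-purified material, and recovering it from extracellular fluid supports secretion.

So, with that pattern in three independent infiltrations, I'd conclude that N. benthamiana expressing these enzymes can put blood group A antigen on a secreted recombinant protein, that this depends on the A transferase, and that no added UDP-GalNAc synthesis or transport machinery is needed for detectable production. The result doesn't measure what proportion of the glycans carry A, and you'd need glycopeptide mass spectrometry if you later wanted that number. Your question is whether the plant can do it, and this design answers that. Go ahead and book the room.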